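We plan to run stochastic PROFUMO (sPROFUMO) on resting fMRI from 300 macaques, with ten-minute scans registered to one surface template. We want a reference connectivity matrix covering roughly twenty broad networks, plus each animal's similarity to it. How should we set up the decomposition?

You must declare how many signals exist before fitting them. When that allowance is too small, the remaining estimates absorb the omission. Geneticists who fit one population expansion to DNA apparently recording two can get wildly different dates from sites with a shared history.

Your allowance is the mode count. Distinct subnetworks squeezed into one time course could create false edges, making similar animals look different.

In large human cohorts, moving from 25 to 100–150 modes gives sparser, much more consistent connectivity, even with short scans, probably because subnetworks gain modes alongside the broad networks. For your smaller macaque sample, that needs testing. Fit 25, 100 and 150, and count non-empty, non-artefactual modes before comparing consistency. Classic PROFUMO can retain only about 40, and using sPROFUMO doesn't guarantee more.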